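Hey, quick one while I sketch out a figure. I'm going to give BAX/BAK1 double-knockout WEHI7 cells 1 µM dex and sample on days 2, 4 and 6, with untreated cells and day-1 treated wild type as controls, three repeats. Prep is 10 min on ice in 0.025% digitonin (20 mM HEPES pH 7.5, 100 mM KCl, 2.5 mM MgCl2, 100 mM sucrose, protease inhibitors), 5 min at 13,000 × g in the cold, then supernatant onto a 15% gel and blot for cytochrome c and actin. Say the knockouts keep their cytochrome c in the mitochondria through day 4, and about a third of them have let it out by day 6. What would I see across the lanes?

Your blot shows whatever cytochrome c is soluble once the plasma membrane has been opened, so the main question is whether mitochondrial cytochrome c could reach the supernatant by accident. Carryover is one route, but digitonin involves no shearing, so mitochondria mostly stay inside the permeabilised cells, and 13,000 × g for five minutes pellets both those cells and free mitochondria. To mimic release from a third of the cells, you would have to transfer a sizeable part of the pellet specifically on day 6, which is unlikely. Digitonin could also nick the outer membrane, but 0.025% for ten minutes on ice favours the cholesterol-rich plasma membrane, and your untreated and early lanes would expose general leakage.

The other consideration is that cells which have lost plasma membrane integrity can shed cytochrome c into the medium before harvest. That could weaken the positive lanes, but erasing them would require nearly all the releasing cells to have ruptured already. Release is asynchronous, so I would expect enough recently affected cells to give a band, although its intensity won't be an exact cell count.

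For your sketch, draw little or no cytochrome c in the untreated lanes and a strong band at roughly 12 to 15 kDa in day-1 treated wild type. The knockout lanes on days 2 and 4 should look like untreated cells. Day 6 should show a clear band above that background, probably weaker than wild type and, as a rough guide, up to a third of what complete release from the same number of cells would give. Actin, at about 42 kDa, should be broadly even across the lanes with matched loading.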